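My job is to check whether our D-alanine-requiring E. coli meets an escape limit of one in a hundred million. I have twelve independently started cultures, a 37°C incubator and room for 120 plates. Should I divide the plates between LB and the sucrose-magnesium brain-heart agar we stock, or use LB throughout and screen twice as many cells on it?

The usual fear is that one early mutant will distort the estimate, but twelve independent cultures should expose a jackpot.

What bothers me more is that an escapee has to pass a survival test before I can count it. Readouts with a second hurdle lose true positives, however large the sample. Some amino-acid-activating enzymes look inactive by isotope exchange, probably because that assay needs them to work in reverse too.

My hurdle is osmotic stress. Escapees with flimsy walls probably pop on LB, so extra LB plates could give me a precise, false pass.

I'll divide the plates, since protective agar recovers about tenfold more D-alanine escapees. It should contain 100 g/L sucrose and 5 mM magnesium sulfate. Each washed culture goes on both media, with supplemented viable counts. I'll plate over 3 × 10⁸ cells per medium, so that a blank is informative, and judge the limit against the higher frequency.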